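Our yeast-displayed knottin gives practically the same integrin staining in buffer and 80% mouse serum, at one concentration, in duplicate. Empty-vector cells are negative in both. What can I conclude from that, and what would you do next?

You can conclude that the displayed knottin still binds integrin in 80% mouse serum under your conditions, and the negative empty-vector cells argue against serum making the yeast sticky. That is a good result. It doesn't yet show that affinity is unchanged, because a saturating concentration hides losses: at 100 times the Kd, a tenfold weakening lowers the signal by only about 8%.

I'd do the following, starting with the titration if you only have time for one experiment.

1. Titrate integrin in buffer and 80% serum side by side. Use eight to ten threefold dilutions around the expected Kd, or about 0.01 to 200 nM if it is unknown. Keep integrin in excess over displayed knottin, allow two to three hours, and check a longer incubation at one low concentration to confirm equilibrium. Gate on displaying cells and compare both Kd and plateau over three independent runs. Kd values within about twofold are effectively the same. If you detect with streptavidin-PE, concentrated albumin can brighten binders while negatives stay dark, masking partial competition. Serum may or may not do this, so set the baseline with an unrelated binder of the same integrin, at a site serum ligands don't occupy.

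2. Check specificity in both conditions. Compete with excess unlabelled knottin or a known ligand for the same site, or display a scrambled-loop variant. Loss of signal ties binding to the intended interaction, which empty vector cannot do.

3. Test stability separately. Preincubate cells in serum at 37°C for 0, 1 and 4 hours, wash, and stain near the Kd alongside buffer-incubated controls. For longer exposures use soluble knottin, since yeast growth and tag cleavage confuse the readout.

Use the same cation-containing buffer for all washes and include 0.1% BSA in the buffer arm. Integrin affinity depends strongly on divalent cations, especially manganese, so a mismatch between arms can look like a serum effect. Avoid EDTA for the same reason.

If serum shifts the curve rightward, suspect competition from fibronectin or vitronectin first, assuming your integrin recognizes them. If the curves overlap, move on to soluble knottin binding to integrin-positive cells in serum, and confirm that it recognizes the mouse integrin before any mouse study.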